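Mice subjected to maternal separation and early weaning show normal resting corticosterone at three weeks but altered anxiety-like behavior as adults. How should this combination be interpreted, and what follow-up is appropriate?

This is a plausible, unsurprising combination, and it does not mean that the model failed. Resting corticosterone is a snapshot of a pulsatile, circadian hormone, and early adversity can alter stress reactivity, feedback or anxiety circuits while leaving baseline intact. The supported conclusion is that the procedure changed adult behavior without a detectable change in resting levels at three weeks. Whether corticosterone contributed remains open.

Check what the pups were weaned onto. On moistened complete chow, expect little or no resting rise at P21, at least in C57BL/6J. Low-protein recovery gel alone can raise corticosterone and stunt growth, possibly through malnutrition, so switching to it would add a nutritional stressor to a model that already changes behavior.

The first possibility to test is that the endocrine difference appears only under challenge. Alternatively, levels may have risen during separation and recovered by P21, or the behavior may be largely independent of the hormone. A real difference could also have been masked by slow sampling or by freshly weaned controls. Check the collection records and the confidence interval first, since a wide interval makes "normal" an overstatement.

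The most useful next experiment is a stress time course in adults. Take small tail samples at baseline, at the end of 15 to 30 minutes of restraint, and at 60 and 120 minutes from its onset. Work early in the light phase, collect baseline within three minutes of disturbing the cage, and leave a week after behavioral testing. A changed peak indicates altered reactivity, while slow recovery suggests weaker feedback, which dexamethasone suppression can test. Around ten litters per group, with one animal of each sex per litter, is a reasonable start.

Confirm the behavior in the same cohort with two tests, such as the elevated plus maze and light-dark box, scored blind and analyzed with litter accounted for. Examine locomotion too, because this model can produce hyperactivity that distorts anxiety scores.

If the time course is normal, sample near lights-off for the circadian peak, and in separate pups around separation and weaning. Adrenal weights and frozen hypothalamus, hippocampus, amygdala and prefrontal cortex are cheap to bank at the end. If the endocrine measures all remain normal, use behavior as the primary endpoint and pursue neural mechanisms.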